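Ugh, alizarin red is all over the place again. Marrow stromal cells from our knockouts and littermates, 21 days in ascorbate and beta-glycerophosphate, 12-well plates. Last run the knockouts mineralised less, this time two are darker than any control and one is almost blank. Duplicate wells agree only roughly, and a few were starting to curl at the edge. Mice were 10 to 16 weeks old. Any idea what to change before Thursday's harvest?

My best bet is uneven starting numbers of stromal progenitors, with peeling adding to the noise. They are rare in marrow and vary between preparations, so equal marrow counts can give very different cultures. If you're plating marrow straight into the assay, the main change is to expand it first and reseed counted cells.

On Thursday, use sex-matched littermates in as narrow an age range as you can, ideally within two weeks. Take the same bones and harvest them identically, keeping each mouse separate. Expand for seven to ten days, then trypsinise briefly, which leaves many of the macrophages behind. Seed about 100,000 cells per well in triplicate, mix genotypes across plates, and induce only once all are confluent.

The curling means the sheet is contracting and detaching. Folds trap dye and a lost sheet looks blank, so this could explain both extremes. Coat with collagen I, feed gently down the wall, and fix the whole experiment early if edges begin lifting. A spare plate for day 14 is good insurance.

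Medium is the next suspect. Stick to one serum lot in alpha-MEM, and add fresh ascorbate at 50 µg/ml every two to three days, or use the more stable ascorbate-2-phosphate. Keep beta-glycerophosphate around 5 mM to limit nonspecific precipitation, and check that the alizarin is at pH 4.1 to 4.3.

Before then, put the old plates under the microscope. Bare plastic in the blank well means detachment, sparse or mostly small round cells mean too few stromal cells, and an intact unstained layer means poor differentiation. Check whether the dark wells contain real nodules or folds, and whether the outliers track with sex or age.

I wouldn't call a phenotype from either run yet. Add a day seven alkaline phosphatase plate, quantify extracted alizarin, and treat each mouse as one replicate. If wells now agree but mice still scatter, run CFU-F and CFU-osteoblast assays to separate progenitor number from differentiation.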